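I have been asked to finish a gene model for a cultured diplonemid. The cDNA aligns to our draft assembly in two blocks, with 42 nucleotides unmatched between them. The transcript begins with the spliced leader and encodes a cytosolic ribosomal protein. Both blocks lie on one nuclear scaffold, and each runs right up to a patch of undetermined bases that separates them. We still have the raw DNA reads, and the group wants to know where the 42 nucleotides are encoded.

My first question is whether I can trust the places where the alignments stop. In diplonemid mitochondria I could not. There, dense A-to-I and C-to-U editing near the ends of trans-spliced modules cuts alignments short, and an ordinary module end can pass for a separate tiny piece. I would then extend both neighbours into their genomic flanks, allowing those two changes, before searching elsewhere.

This gene is nuclear, however, as the spliced leader and the scaffold both show. Its transcript does not undergo mitochondrial editing, so I have no reason to relax the matching rules. The alignments stop because the assembly has no called bases to offer them.

I will treat this as a routine assembly gap. I will search the raw DNA reads with the unmatched stretch, collect reads anchored on either side, and reassemble the interval. If coverage is too low, I will amplify across it from genomic DNA and sequence the product. Then I will realign the cDNA with the usual spliced aligner and complete the model.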